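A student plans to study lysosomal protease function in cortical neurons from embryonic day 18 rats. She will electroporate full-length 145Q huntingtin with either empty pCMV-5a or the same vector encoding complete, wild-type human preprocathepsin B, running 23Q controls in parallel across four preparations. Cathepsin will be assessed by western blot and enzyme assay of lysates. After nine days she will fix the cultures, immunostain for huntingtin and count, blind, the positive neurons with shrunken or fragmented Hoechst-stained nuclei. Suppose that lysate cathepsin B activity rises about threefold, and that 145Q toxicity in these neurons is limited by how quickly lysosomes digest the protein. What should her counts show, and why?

Raising lysosomal activity by expressing a cDNA is an approach worked out largely in cultured cell lines. It relies on the protein entering the endoplasmic reticulum, acquiring mannose 6-phosphate and reaching an acidic compartment where its propeptide is removed. Her material meets those requirements. The complete wild-type precursor retains its signal peptide, propeptide and glycosylation sites, and rat neurons have the conserved machinery to sort and activate the human enzyme.

The main concern is that excess enzyme might saturate sorting, so that lysate activity overstates what reaches lysosomes. The rise per transfected neuron will also exceed the threefold culture average. To erase the benefit, however, nearly all the extra enzyme would have to go astray, or enough would have to enter the cytosol to cause death. Both are unlikely here. Overflow from sorting is mostly secreted as inactive precursor, and increased cell-associated activity fits delivery to acidic compartments. Mature enzyme on her blot would support that, while the 23Q pair would reveal general cathepsin toxicity.

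Her counts should therefore show a smaller fraction of huntingtin-positive neurons with shrunken or fragmented nuclei in 145Q plus cathepsin B than in 145Q plus empty vector. Death should move towards the 23Q level, which should be low and change little. Since lysosomal digestion is the limiting step, extra protease should clear mutant huntingtin faster and reduce its toxic burden. The rescue will probably be partial, and she should not expect it to be threefold simply because the activity is.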